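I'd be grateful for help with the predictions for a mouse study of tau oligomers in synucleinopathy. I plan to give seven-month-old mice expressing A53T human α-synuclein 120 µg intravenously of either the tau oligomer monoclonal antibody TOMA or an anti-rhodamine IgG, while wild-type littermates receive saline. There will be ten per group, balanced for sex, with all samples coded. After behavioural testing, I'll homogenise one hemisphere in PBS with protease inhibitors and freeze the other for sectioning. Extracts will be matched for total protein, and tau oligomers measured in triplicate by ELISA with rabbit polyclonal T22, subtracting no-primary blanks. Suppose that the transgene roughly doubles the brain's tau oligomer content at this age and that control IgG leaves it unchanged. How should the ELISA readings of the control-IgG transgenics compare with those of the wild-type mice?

My first thought is that the groups differ in their injection as well as their genotype, so I wonder whether control IgG left in the brain's blood could bind the detection antibody. However, 120 µg is small beside the milligram or so of IgG that a mouse already carries, and little of it will be in the brain. An anti-rabbit secondary should bind mouse IgG poorly, and any direct binding would also appear in each extract's no-primary blank and be subtracted. I can't see this rivalling a twofold difference.

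Next I ask whether T22 might read α-synuclein aggregates as tau. It is directed at oligomeric tau, and any cross-reaction would raise the transgenic signal, affecting the size of the gap without reversing it. I also consider whether PBS would leave the target behind, but it recovers soluble oligomers, and what it mainly misses is fibrillar material.

I therefore expect the control-IgG transgenics to read clearly higher than the wild-type mice, approaching twice their blank-subtracted signal if the assay is in its linear range. The ratio may fall somewhat short of two, because no-primary blanks don't remove nonspecific binding by T22 itself.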